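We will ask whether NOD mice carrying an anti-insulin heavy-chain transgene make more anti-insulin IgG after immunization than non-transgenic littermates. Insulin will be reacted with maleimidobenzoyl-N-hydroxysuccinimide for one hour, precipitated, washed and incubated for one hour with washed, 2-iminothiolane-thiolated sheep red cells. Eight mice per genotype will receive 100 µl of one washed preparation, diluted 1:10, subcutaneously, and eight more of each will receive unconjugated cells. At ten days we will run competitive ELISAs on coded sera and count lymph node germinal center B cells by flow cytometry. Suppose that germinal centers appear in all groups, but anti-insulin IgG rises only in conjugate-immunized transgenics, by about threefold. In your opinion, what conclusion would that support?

Let's start with what this coupling chemistry normally relies on: a protein with accessible amines, no free thiols to consume the maleimide, and epitopes that survive modification. Insulin is small, but it has two amino termini and a lysine, and all its cysteines are in disulfides. The maleimide should largely survive these short steps near neutral pH, and the thiolated red cells supply its partner. Insulin's awkward solubility could still lower the loading, so could we have a faulty immunogen?

To explain our result, loading would have to be ineffective or differ between genotypes. But everyone in the conjugate groups gets the same washed preparation, and the transgenics respond to it while failing to respond to unconjugated cells. Germinal centers alone would only show a response to sheep antigens, but the conjugate-dependent, insulin-competable IgG shows that enough recognisable insulin was delivered. Modest loading might leave the littermates' rare insulin-binding cells below threshold, yet responding better to the same dose is exactly the difference we are testing.

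We also need to ask whether the usual hapten-carrier logic holds for a near-self protein. Might the IgG recognise only the linker, or reflect general stimulation of already autoreactive mice? Competition with unmodified insulin addresses the first possibility, and the unconjugated group addresses the second. Germinal centers in every group also show that the littermates were successfully immunized.

We can therefore conclude that the heavy-chain transgene confers a greater anti-insulin IgG response to this conjugate, with a roughly threefold rise at ten days where littermates show none detectable. The likeliest explanation is a larger pool of insulin-binding B cells that can respond when given linked help from T cells recognising sheep antigens. This doesn't show that littermates could never respond, or that the antibody arose in those germinal centers, but the planned comparison stands.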